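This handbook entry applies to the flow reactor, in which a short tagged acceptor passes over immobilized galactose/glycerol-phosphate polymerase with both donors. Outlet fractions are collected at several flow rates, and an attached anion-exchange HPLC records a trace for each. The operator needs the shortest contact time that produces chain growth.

1. Score fractions by gel. On the column, galactose's earlier shift can offset glycerol-phosphate's later shift, hiding five or more repeats near the acceptor peak.
2. Check separation with known short products, because gel resolution varies and the chromatographic evidence covers one column type.
3. Add one volume of 2 M sucrose so samples sink, and run 25% polyacrylamide.
4. Image fluorescence before Alcian blue and silver staining, which may miss tiny chains.
5. Require an acceptor-dependent ladder or smear unlike acceptor and single-transfer controls, since one addition is not polymerization.
6. Reserve HPLC for single transfers or longer polymers, which shift visibly.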